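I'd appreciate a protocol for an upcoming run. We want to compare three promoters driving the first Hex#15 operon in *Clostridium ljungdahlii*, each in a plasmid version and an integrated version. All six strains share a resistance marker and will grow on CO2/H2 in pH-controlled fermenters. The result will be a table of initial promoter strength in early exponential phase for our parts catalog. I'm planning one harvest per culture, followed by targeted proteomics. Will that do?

Your table is about initial strength, so early exponential phase is exactly when to measure, and one harvest will do.

That schedule falls short when the aim is to find the better producer. Plasmid and integrated Hex#15 strains can start with similar enzyme totals and end up nearly threefold apart in stationary phase. For a production choice you would match conditions, sample in both phases and let final titers settle it. Nothing that happens later can alter a promoter's initial output, however, so proceed as follows.

1. Use a pilot growth curve to define an early exponential optical density window for each strain. Equal clock times may catch the strains in different growth states.
2. Grow each strain in triplicate with the same gas supply, pH regime and antibiotic exposure. If vessels are limited, run one replicate of all six strains in each batch.
3. Withdraw 15–50 mL when each culture reaches its window, using the larger volumes for thinner cultures.
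4. Chill the samples, centrifuge at 4,000 × g for 10 minutes at 4 °C, and keep the pellets at −80 °C.
5. Prepare soluble extracts in the same way throughout, measure their protein content, and digest equal amounts.
6. Quantify each enzyme against peptide standards, in nanograms per microgram of soluble protein. Include a native enzyme for reference, without assuming that it is identical across strains.
7. Add up the enzymes of the operon that the test promoter drives. A whole-pathway sum would blur its contribution.
8. Divide each operon total by the mean for your chosen reference promoter in the same setting, plasmid with plasmid and chromosome with chromosome, since gene dosage also affects abundance. Report the mean and spread.

Label the entries as early exponential expression, and go ahead with the single harvest you planned.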